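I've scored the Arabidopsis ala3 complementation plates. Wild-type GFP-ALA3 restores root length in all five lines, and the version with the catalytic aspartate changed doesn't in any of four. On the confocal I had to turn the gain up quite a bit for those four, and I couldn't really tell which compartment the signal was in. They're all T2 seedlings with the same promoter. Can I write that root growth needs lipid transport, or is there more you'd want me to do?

Not yet. Needing more gain suggests that the mutant protein is less abundant, and it may also be stuck in the ER. Either could prevent rescue regardless of transport. With all four lines dim, the protein itself is a likelier cause than insertion position, and changing this aspartate can weaken association with the beta subunit in some P4-ATPases.

I would do the following, in this order:

- Run an anti-GFP blot on root microsomes from all nine lines, with untransformed and loading controls. Warm the samples at 37 °C, since boiling aggregates these proteins. If a wild-type line rescues with no more full-length protein than the mutant has, abundance becomes an unlikely explanation, so screen extra lines for weak expressers.
- Reimage at identical settings, including untransformed roots to judge autofluorescence. About 2 µM FM4-64 for 5 to 15 minutes will mark the TGN/early endosomes, while a ring around the nucleus suggests ER retention.
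- If the mutant is scarce or mislocalised, make the DGET glutamate-to-glutamine version, which blocks dephosphorylation and may assemble better. Co-expression with an ALIS partner in Nicotiana benthamiana will check ER exit within days, before you commit to stable lines.

Because T2 seedlings segregate, make sure the ones you scored carry the transgene. For the final figure, measure about 20 roots from each of three homozygous lines per construct, alongside wild type and ala3.

If an inactive protein reaches the right compartment at comparable levels and still fails, you can write that normal root growth requires ALA3 catalytic activity. Lipid transport is then a reasonable inference, strengthened by showing loss of NBD-lipid uptake.

If you must write now, say: "Wild-type GFP-ALA3 restored root growth, whereas the aspartate mutant did not, although its weaker signal means that reduced accumulation or mislocalisation cannot be excluded."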